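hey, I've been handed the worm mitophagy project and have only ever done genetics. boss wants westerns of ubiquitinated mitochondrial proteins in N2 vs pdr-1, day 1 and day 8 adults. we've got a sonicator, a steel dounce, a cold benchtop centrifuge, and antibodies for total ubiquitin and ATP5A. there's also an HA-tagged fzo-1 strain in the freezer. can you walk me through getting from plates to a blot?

I'd dounce fresh worms, spin down crude mitochondria and blot for ubiquitin alongside total lysate. Practise on day 1 N2, then aim for three biological replicates.

1. Synchronise by bleaching and grow about 10,000 worms per condition at 20°C, staggered for harvesting together. Remove progeny daily by settling or filtering. Using 50 µM FUdR from L4 is easier but can affect ageing, so treat all groups alike.
2. Wash three times in M9, allow 20 minutes to clear gut bacteria, then rinse in cold isolation buffer (220 mM mannitol, 70 mM sucrose, 5 mM MOPS pH 7.4, 2 mM EGTA).
3. Resuspend in 1 to 2 ml with protease inhibitors and fresh 20 mM N-ethylmaleimide, which stops deubiquitinases stripping your signal. Keep both in throughout.
4. Dounce on ice, checking every five strokes under the microscope until most worms are broken. Sonication would rupture the mitochondria. Before spinning, save some and sonicate it in 1% SDS as total lysate.
5. Spin at 800 g for 10 minutes at 4°C, then repeat with the supernatant, keeping both debris pellets. Spin that supernatant at 12,000 g for 10 minutes, save the cytosolic fraction and wash the pellet once.
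6. Dissolve each pellet in about 50 µl of buffer with 1% SDS and measure protein by BCA. Add reducing sample buffer and heat at 70°C for 10 minutes.
7. Run 20 µg per lane on a 4 to 12% gel, wet transfer to PVDF (100 V, 90 minutes, cold) and photograph a Ponceau stain.
8. Block for an hour in 5% milk in TBST, then add ubiquitin antibody overnight at 4°C (try 1:1,000). Wash, add HRP secondary for an hour, wash and develop with ECL.
9. Reprobe for ATP5A, which should be enriched in the mitochondrial pellet. Normalise the whole smear to Ponceau, since damaged mitochondria can lose ATP5A.

Crude preps can miss damaged mitochondria in parkin-null flies, possibly because they sediment differently. Worms may differ, so blot every fraction once for each genotype and age. If a difference appears only outside the mitochondrial pellet, don't rely on that pellet alone.

Start crossing fzo-1::HA into pdr-1 now. Mitofusins are Parkin substrates, so an anti-HA pulldown from whole-worm detergent lysate, blotted for ubiquitin, may reveal differences that the total smear hides.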